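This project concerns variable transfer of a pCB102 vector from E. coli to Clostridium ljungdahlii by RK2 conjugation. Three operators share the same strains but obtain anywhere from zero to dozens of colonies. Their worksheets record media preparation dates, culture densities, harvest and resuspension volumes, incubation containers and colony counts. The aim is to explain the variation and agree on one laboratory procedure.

The primary explanatory factor will be moisture during mating, because wetter conditions reduce transfer. Simply ranking operators would confuse their skill with their plate age, suspension volume and use of bags. We will first tabulate past yields against those variables and recipient input, since small harvests can produce zeros by chance.

We will then divide a pooled cell mixture among four conditions in triplicate: fresh or dried agar, each receiving 100 µL or 1 mL. Dried plates will spend two days unsealed and inverted at 37 °C, and all plates will be made anaerobic. Every mating will contain cells from 40 mL of each early exponential culture. After 16 hours unbagged at 37 °C, we will record whether the mixture has dried completely, count viable recipients and select in agarose.

The endpoint will be transconjugants per recipient, with zeros reported alongside detection limits. We expect 100 µL on dried agar to perform best. Because the size of that benefit is poorly established, our own estimates will determine the standard procedure.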